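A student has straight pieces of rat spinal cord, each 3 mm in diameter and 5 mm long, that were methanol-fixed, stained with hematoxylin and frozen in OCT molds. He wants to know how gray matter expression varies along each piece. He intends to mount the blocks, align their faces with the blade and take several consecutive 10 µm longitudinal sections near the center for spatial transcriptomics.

Question 1. When does aligning the block face fail to give a good longitudinal series?

Answer. It fails when the specimen is so thin that a slight slope inside the block offsets its ends by a large share of its diameter. That offset is L tan θ, for length L and tilt θ. Threadlike pieces therefore benefit from being re-embedded on an OCT bed that has been sectioned flat.

Question 2. Would a 1° slope matter for this tissue?

Answer. It would not. The offset over 5 mm is about 87 µm, and the cord is 3,000 µm thick. Dividing the remaining depth by 10 µm gives about 290 full-length sections, against 300 for a perfectly level piece. The student needs only a few.

Question 3. How should he proceed?

Answer. He should follow his original plan. He mounts the molded block, lets its temperature settle, squares the face and trims until he reaches the desired gray matter, then collects his sections. Re-embedding would cost time and risk warming the tissue without a useful improvement.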